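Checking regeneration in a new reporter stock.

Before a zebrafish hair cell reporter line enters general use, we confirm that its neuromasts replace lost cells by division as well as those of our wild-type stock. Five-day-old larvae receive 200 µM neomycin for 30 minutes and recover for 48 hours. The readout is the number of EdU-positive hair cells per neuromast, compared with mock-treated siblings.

Daylong damage, such as 24 hours of gentamicin, calls for EdU during exposure because precursors may finish DNA synthesis before washout. Here the drug is gone in 30 minutes, long before the proliferative peak at roughly 12 to 21 hours. Use ordinary recovery labeling.

1. Rinse out the neomycin and transfer larvae to 500 µM EdU for 48 hours. This interval covers the peak.
2. Label mock-treated siblings identically, because growing neuromasts incorporate EdU without injury.
3. Fix a subset of each group an hour after rinsing. Their counts establish starting size and confirm hair cell loss.
4. Fix the remainder at 48 hours and stain for EdU, otoferlin and nuclei. The antibody lets both stocks be scored alike.
5. Count double-positive cells through stacks of the same neuromasts. Average per larva, since neuromasts within a fish are not independent.
6. Subtract the group's early mean from final hair cell totals to verify regrowth without relying on EdU.
7. Compare stocks once injured wild types show more labeling than their controls, which establishes that the assay worked.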